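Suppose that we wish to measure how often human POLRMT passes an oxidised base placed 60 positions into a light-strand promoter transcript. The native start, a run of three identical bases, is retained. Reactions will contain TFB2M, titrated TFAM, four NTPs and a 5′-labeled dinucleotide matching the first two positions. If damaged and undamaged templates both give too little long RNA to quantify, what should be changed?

Blockage by the lesion comes to mind first, but cannot explain a shortage on undamaged DNA.

Consider instead how the label enters the RNA, through a minimal primer on repetitive sequence. Wherever that arrangement occurs, a perfect match may still be extended out of register or abandoned, so that failure to start resembles failure to finish.

Here the dinucleotide slips when given the repeated nucleotide. It can also add the +4 nucleotide prematurely, probably through misalignment, giving a dead-end trimer. That label never reaches the lesion, and a workable bypass assay might be discarded as insensitive.

The change to make is to the 5′-phosphorylated RNA trimer matching +1 to +3. Its three identical bases look risky, but it supports full-length synthesis, whereas shifting it to end on +4 gives poor priming. This preference is unexplained and has to be learned. On undamaged template, verify efficient one-base extension with the +4 nucleotide alone, then full-length run-off with all four NTPs. Titrate the trimer to a plateau, and use that concentration for both templates.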